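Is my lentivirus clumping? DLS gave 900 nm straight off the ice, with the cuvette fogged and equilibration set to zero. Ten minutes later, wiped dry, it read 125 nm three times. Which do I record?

Record 125 nm, using the mean of the three readings along with their PDI. That is the expected size for lentivirus, and these results give you no good reason to suspect clumping.

The 900 nm reading was almost certainly an artifact. Condensation on the cuvette scatters the beam, and a sample that is still warming has convection currents and a different viscosity from the one the software assumes. Note it as excluded because the cuvette was fogged and unequilibrated.

Large clumps can settle out of the beam, but 900 nm particles would barely sink in ten minutes. If you want to confirm, gently mix the equilibrated sample and read it again. A similar size, with a PDI below about 0.2 to 0.3 and no large peak in the intensity view, settles it.

Next time, let the sample reach room temperature, check that the cuvette is dry, and set equilibration to at least 120 seconds at 25 °C, or about five minutes if it is still cool.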